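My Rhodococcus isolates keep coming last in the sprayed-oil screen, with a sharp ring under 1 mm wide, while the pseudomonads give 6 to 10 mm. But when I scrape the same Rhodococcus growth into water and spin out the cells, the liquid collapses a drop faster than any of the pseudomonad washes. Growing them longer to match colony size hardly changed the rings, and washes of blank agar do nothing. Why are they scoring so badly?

Most likely they make a good surfactant that barely moves across agar. Rhodococcus typically produces hydrophobic trehalose lipids, whereas pseudomonad surfactants spread readily, so ring width undersells your isolates. Two things could hold it back:

1. The compound itself spreads poorly. Spot 5 µL of each cell-free wash on fresh agar, let it dry and spray. A ring that stays narrow beside the pseudomonad spots supports this.
2. It stays on the cells until washed off. In that case, the wash should give a much wider ring than the colony, and you can screen washes instead.

Either way, count sharp rings as positive. Rank isolates by drop collapse on twofold dilutions of washes from equal biomass, confirming the best by tensiometry. When you extract, include the cells, which may hold much of the product.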